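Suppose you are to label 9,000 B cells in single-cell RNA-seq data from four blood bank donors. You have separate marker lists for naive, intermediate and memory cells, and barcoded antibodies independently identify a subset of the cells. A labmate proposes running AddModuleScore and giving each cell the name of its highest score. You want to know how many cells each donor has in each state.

**1. How should you produce the labels?**

Use Adjusted Neighborhood Scoring (ANS), because ordinary module scores can put memory first in all three states. Follow these steps:

- Pool the four donors' B cells and log-normalize the counts.
- Rank genes by their average expression across all these cells.
- Drop markers among the 50 most expressed genes, which have no suitable controls.
- For each remaining marker, take 100 neighboring control genes whose average expression closely matches its own.
- In each cell, subtract the controls' mean from the marker's value, and average these differences over the signature.
- Give the cell the label of its highest score.

**2. How could you check labels made your labmate's way?**

Average each signature across all cells, and then within each antibody-defined group. If every group's own signature wins, changing methods is less likely to matter. If the overall means differ and one signature wins in every group, rescore with ANS and compare the labels. Should you need to stay with AddModuleScore, remove markers among the dataset's 100 most expressed genes, which gives accuracy comparable to ANS for these states.

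**3. Why can memory win everywhere when controls have already been subtracted?**

The controls are poorly matched. Seurat draws them from expression bins, and the top bin spans a wide range. A marker near the top of that bin is compared with less abundant genes and scores too high, while one near the bottom scores too low. Each list thus gains its own offset, even when no markers are shared. Distinct types, such as B cells and monocytes, differ enough for ordinary scoring to work well, but the offset can outweigh the small differences between B cell states. For these four donors, count cells using the pooled ANS labels.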